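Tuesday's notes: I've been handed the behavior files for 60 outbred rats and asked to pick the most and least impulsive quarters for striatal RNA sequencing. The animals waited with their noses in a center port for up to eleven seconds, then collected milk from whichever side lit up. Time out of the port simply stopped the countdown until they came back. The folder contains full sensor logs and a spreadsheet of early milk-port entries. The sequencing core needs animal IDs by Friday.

The usual move would be to rank rats by early milk-port entries, but that counts only responses carried through to the end. A rat that repeatedly starts out and turns back could land in my least impulsive group, and the expression comparison would inherit that mistake. I should expect several canceled responses for each completed one.

I'll therefore rescore the pre-cue withdrawals. Quick returns with no side visit become premature initiations, and early side entries become false alarms. Before viewing any rankings, I'll inspect withdrawal durations and set cutoffs for flicker and disengagement, taking care to keep brief, real exits.

Next I'll divide each count by the rat's trials, excluding correction trials and allowing repeated events. I'll separate holds at four seconds so that easy trials don't blur the differences.

I'll rank on both long-hold rates, check their agreement and flag conflicting animals before sending IDs. I don't know that initiations give stable individual rankings, so I'll compare alternate sessions. They could also reflect hyperactivity, so I'll ask for independent activity data.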